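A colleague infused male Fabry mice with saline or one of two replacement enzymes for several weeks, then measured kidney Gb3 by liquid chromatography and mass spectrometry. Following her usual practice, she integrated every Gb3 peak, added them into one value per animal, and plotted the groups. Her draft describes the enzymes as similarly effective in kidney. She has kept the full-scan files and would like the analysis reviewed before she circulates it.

The totals cannot establish that similarity. Enzyme treatment lowers non-hydroxylated Gb3 in mouse kidney but largely spares the mono- and di-hydroxylated forms. Roughly half the total can therefore persist with either product, pushing their ratio toward one.

I would ask for a reanalysis of the existing files. She should build one species list representing saline and treated kidneys, spanning about C16 to C26 with unsaturated forms, and label each entry by its number of extra hydroxyls before looking at group differences. After internal standard and protein normalization, each animal gets three class sums.

The conclusion should rest on the non-hydroxylated sum. She can take its logarithm, calculate the difference between enzyme group means with a confidence interval, and exponentiate to obtain the geometric mean ratio. A separate table should give each class and the total as percentages of saline, showing what remains stored.

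Because evidence for this pattern is limited, she should confirm that her hydroxylated classes really stayed put. If both enzymes bring the responsive class to baseline, ranking them will take a lower dose.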